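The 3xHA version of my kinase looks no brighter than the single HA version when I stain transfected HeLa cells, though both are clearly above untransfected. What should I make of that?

Most likely the tag is fine and your comparison can't reveal the difference. Three copies rarely give three times the signal anyway. I'd consider these causes, in order:

1. Expression differs. Transient transfection varies far more than threefold between cells, and the constructs may express unequally. Cotransfect a fixed amount of GFP plasmid, stain in another channel, and compare HA intensity across cells with similar GFP.
2. The images are saturated or autoscaled. Check raw pixel values first, since that takes minutes, and use identical settings with no clipped pixels.
3. Antibody is limiting. With abundant kinase, extra epitopes may have nothing left to bind them. Try fivefold less kinase plasmid, made up with empty vector, and two to four times more primary.
4. The repeats are crowded. An IgG is much larger than the nine-residue epitope, so closely packed copies may not all be occupied, and three can look like one. Going to six or more copies may help more than adding short spacers. That is uncertain for HA, so compare at matched expression.

To separate expression from detection, blot both lysates with anti-HA and an antibody against the kinase itself. Less kinase in the 3xHA lane points to expression, while equal kinase with stronger HA points to the staining or imaging. If HA is equal too, confirm the repeats by sequencing.

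If you only need localisation, either construct will do. For detection near endogenous levels, consider a spaghetti monster HA tag, checking that its bulk doesn't disturb the kinase.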